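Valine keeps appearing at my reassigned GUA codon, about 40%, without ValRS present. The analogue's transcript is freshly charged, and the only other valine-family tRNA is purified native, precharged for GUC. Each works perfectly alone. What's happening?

The likeliest cause is that your native GUC tRNA is reading GUA itself. Ordinary E. coli ribosomes can accept that third-position G:A mismatch, and a native tRNA can rival a correctly paired transcript, probably because its modifications help it bind the ribosome and EF-Tu. A slow analogue tilts things further. Each looks perfect alone because it has no competitor.

The second possibility is that your native preparation contains some of the other valine isoacceptor, which is abundant, reads GUA efficiently and can easily co-purify. Precharging would load both with valine. The third is ValRS carried over from precharging. Your transcript, if it has a valine tRNA body, could then be recharged with valine after delivering or losing its analogue.

To separate them, translate the GUA template with the charged native preparation alone, then with uncharged transcript added, alongside a control with neither. Compare amounts of valine product by LC-MS against an internal standard. If the native preparation is enough, you have misreading or contamination. If valine jumps when uncharged transcript is added, you have synthetase activity. If your original tests already showed that the native preparation cannot read GUA, go straight to carryover.

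For misreading, replace the native tRNA with a GUC-reading transcript so the two are evenly matched, and use hyperaccurate S12 ribosomes, which reject G:A. Do both, since transcripts can still misread on ordinary ribosomes. Start with 10 to 15 µM of each and recheck the product mass with both present, as a clean split isn't guaranteed. If needed, raise the analogue tRNA toward 30 µM, lower the GUC tRNA in twofold steps and stop at 15 to 30 minutes. Keep valine on GUC, because your analogue's transcript can also read GUG and some GUU.

For contamination, subtract the unwanted isoacceptor with a biotinylated probe against its most distinctive region, or use that same GUC transcript, which cannot contain other isoacceptors. For carryover, extract twice with acidic phenol and chloroform, then precipitate, keeping everything cold and near pH 5 to protect the ester. Leave free valine out of the translation too.

If valine still persists, move the analogue to a codon box you can empty completely.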